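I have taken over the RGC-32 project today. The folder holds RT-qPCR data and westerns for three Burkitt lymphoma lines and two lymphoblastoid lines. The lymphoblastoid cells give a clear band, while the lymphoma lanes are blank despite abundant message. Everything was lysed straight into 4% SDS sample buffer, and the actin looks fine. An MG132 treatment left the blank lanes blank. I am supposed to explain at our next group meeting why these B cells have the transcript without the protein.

I should compare lysis with and without 300 mM NaCl before pursuing any mechanism. SDS alone can underreport RGC-32, and added salt can bring out a weak band in apparently negative cells while strengthening it in positive ones. My contrast may really be low versus high. Actin cannot settle this, because recovering actin does not establish that I recovered RGC-32.

1. I will make 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. In a second 10 mL batch, 0.6 mL of 5 M NaCl will replace that much water. KCl would precipitate the SDS.
2. I will harvest all five lines in exponential growth, wash twice in cold PBS, and divide each into two equal pellets.
3. Each pair gets one pellet in each buffer, at about 50 µL per million cells, with identical sonication and heating.
4. I will load equal cell equivalents on one blot. Since salt can distort lanes, I will quantify whole bands at unsaturated exposures and normalize to actin.
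5. If the gain repeats, every sample gets salt from then on. I will verify the band by knockdown, then titrate NaCl and re-extract any insoluble material to look for remaining losses.

Those checks matter because the support for salt is qualitative, with no established optimum or tested mechanism. If it makes no difference, I will keep the old buffer and write "undetectable under the conditions tested."

The MG132 blot tells me little so far, since protein could have accumulated without reaching detection. If a specific band appears but stays weak relative to the mRNA, I will repeat that treatment and run a cycloheximide chase using the improved buffer, with MYC as a short-lived control, stopping before cells begin dying. Scarce, stable RGC-32 that fails to accumulate would support reduced translation, although I would not have measured synthesis directly.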